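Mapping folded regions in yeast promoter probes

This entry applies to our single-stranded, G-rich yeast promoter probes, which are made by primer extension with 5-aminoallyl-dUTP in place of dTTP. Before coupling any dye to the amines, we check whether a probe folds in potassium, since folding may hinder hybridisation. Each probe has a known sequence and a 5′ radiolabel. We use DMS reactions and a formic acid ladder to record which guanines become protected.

1. Prepare a band list that includes every aminoallyl-dU (X). Expect A, G and X in the ladder, and G and X with DMS. This matters most because X, unlike thymine, cleaves in both reactions. Each overlooked X displaces later assignments by another purine or guanine toward the 3′ end.
2. Anneal one portion in 50 mM potassium chloride and another in 50 mM lithium chloride. Lithium supports quadruplexes poorly and serves as the baseline.
3. Add DMS to about 1% for two minutes at room temperature, working in the hood. Adjust the exposure to leave most strands uncut, because repeated cutting distorts intensities.
4. Quench, precipitate, and incubate in 1 M piperidine for 30 minutes at 90 °C to break the damaged sites.
5. Load a formic acid ladder of the same probe so that mobilities match. Include untreated and piperidine-only samples to reveal background cleavage. An X band with piperidine alone needs neither DMS nor acid, but a blank control does not rule out X bands elsewhere.
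6. Number from a recognisable cluster, as tiny fragments can go missing. A cut at residue n gives n−1 labelled nucleotides. Call bands strong only in the ladder A, and consult the sequence for those shared with the lithium lane, which may be G or X.
7. Check the resolved ladder against your list to catch counting slips. Gaps should occur only at C and unmodified T, including those in the primer.
8. Subtract background, normalise to lane totals, and record 1 − (potassium intensity / lithium intensity) for each guanine. Log X separately, because including it can make a protected tract look exposed.
9. Resolve doubts with a dTTP-made copy, whose pattern should lack X bands. The evidence for X cleavage is limited, so judge its strength on your own gel. Do not assume that dye-coupled probes or other C5 modifications behave alike.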